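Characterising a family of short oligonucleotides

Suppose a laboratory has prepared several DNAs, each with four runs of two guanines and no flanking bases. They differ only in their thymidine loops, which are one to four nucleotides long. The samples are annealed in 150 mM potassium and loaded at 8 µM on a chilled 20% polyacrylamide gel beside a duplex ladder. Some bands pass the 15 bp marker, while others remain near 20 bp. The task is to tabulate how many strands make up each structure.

Most people would first label the fast bands monomers and anything behind unfolded DNA a dimer. This overcounts strands, because loop topology alone spreads monomers across that range. Baskets run ahead of 10 bp, clockwise chairs just ahead of 15 bp, and anticlockwise chairs slightly behind unfolded strands, among the multimers. Slow bands therefore require the following procedure.

1. Keep annealed samples cold for about two weeks. Mark the unfolded position with each DNA in lithium, remembering that this runs slightly faster than unfolded DNA in potassium.

2. Near 8 µM, follow absorbance at 295 nm while heating and cooling at 0.2°C per minute. A gap between the curves points to multimers. Overlap supports a monomer without proving it.

3. Examine the imino NMR region. A two-tetrad monomer has eight peaks, several above 12.0 ppm. A symmetric dimer also has eight, but multimer signals fall mostly below 11.7 ppm, with at most about two higher.

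4. Exchange into D2O. Monomer imino signals vanish immediately, whereas buried tetrads in multimers preserve some overnight.

5. Lower DNA and potassium tenfold in separate samples. Peaks that grow relative to the rest belong to monomers, and reducing potassium is often more effective. Because [dimer]/[monomer] = K × [monomer], where K is the association constant, dimers evident at 400 µM may barely exist on the gel.

6. Measure circular dichroism. A deep 265 nm trough with very fast migration suggests a basket. A shallow trough suggests a chair, clockwise if fast and anticlockwise if slow. Confirm by two-dimensional NMR, since hybrid folds can look similar.

7. Compare with loop lengths. Single-nucleotide loops favour multimers, while a central loop of two between outer loops of three, or three and four, suggests the slow chair.

Tabulate each assignment with its evidence and concentrations, leaving unsupported slow bands unassigned. Structural evidence for the slow chair remains sparse, loop pairing can alter folds, and these NMR criteria do not cover three-tetrad monomers.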